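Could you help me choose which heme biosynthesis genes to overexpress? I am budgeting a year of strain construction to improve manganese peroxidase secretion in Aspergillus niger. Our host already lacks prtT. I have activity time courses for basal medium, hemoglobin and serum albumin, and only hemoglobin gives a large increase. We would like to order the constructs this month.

Your only heme-free protein is albumin, and the whole project rests on that control. Albumin reproduces little of hemoglobin's benefit, whereas soy or milk can reproduce all of it, even after prtT deletion. Your strain may already make enough heme.

Hold the order for one four-day experiment. In medium containing 5 g/L casamino acids, compare no supplement, 5 g/L soy protein, 7.5 g/L skim milk, fresh hemin, and soy plus hemin. Autoclave the soy and milk as 50 g/L stocks for 15 minutes. Include hemoglobin at matched protein doses, filtering it because autoclaving weakens its effect.

Measure daily, subtract blanks, and divide each protein's gain over basal medium by hemoglobin's gain on the same day. A ratio around one or higher shows that native heme supports that titre. In that case, spend the year on proteolysis and secretion, perhaps including vsm1 disruption for a modest gain, and keep supplementing.

Budget for heme genes only if hemin helps, either alone or with soy. Reports on hemin conflict, which is why you need those flasks.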